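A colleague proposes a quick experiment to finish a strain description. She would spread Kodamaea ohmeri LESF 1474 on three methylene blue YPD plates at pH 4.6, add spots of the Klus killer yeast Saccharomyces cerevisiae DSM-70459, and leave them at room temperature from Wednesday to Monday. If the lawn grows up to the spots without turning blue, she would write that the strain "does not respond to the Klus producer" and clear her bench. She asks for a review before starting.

That sentence would be wrong. This exact pairing produces a late white halo enriched in elongated cells, with no clearing, staining or detectable killing. She should take Monday's scores, then continue incubating and record rings separately until the halo develops.

She should then compare elongated fractions in ring and distant lawn by chamber counts on all three plates. Plating 100 µL of each sample at 1,000 cells/mL on YPD, with colonies counted after three days, will test survival. Finally, she should cure the producer on YPD with 5.0 µM cycloheximide, verify loss of its Mlus satellite RNA and of killing on a sensitive lawn, and spot it beside the parent. Curing abolishes the halo in this pair.

She asks, "So is Klus itself doing it, and does your advice change if it isn't?"

Klus is the likely trigger, since Mlus encodes it, but curing could also alter something else the producer releases or uses up. The advice holds either way, because the halo appears and routine scoring misses it. Keep the plates, run the checks, and describe a halo lost on curing as satellite-dependent.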